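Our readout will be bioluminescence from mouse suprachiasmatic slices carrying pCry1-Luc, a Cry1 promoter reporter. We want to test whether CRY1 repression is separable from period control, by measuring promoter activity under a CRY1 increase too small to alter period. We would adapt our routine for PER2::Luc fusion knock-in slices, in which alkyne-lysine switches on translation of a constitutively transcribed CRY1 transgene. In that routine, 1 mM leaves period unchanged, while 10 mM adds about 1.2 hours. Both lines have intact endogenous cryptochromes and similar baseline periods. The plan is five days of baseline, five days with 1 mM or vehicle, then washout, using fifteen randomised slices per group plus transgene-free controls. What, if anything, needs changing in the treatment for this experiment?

Your test needs a dose that raises CRY1 without altering period in the pCry1-Luc slices themselves, so the question is whether 1 mM will carry over.

Alkyne-lysine could affect metabolism or light output directly, but your transgene-free slices cover that. Medium changes can shift phase, but the vehicle group shares them. Endogenous cryptochromes are intact in both lines, so in each you are adding to an existing pool.

The reporters are less interchangeable. pCry1-Luc makes free luciferase and leaves the clock proteins native. PER2::Luc attaches luciferase to PER2 itself, a direct partner of CRY1 that helps govern its stability, nuclear entry and repression. If the fusion alters PER2 turnover or abundance, it can alter how much extra CRY1 the clock tolerates. Similar baseline periods don't exclude this, because two loops can run at the same speed yet respond differently to a perturbation.

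Your period-neutral dose was therefore established with a modified version of CRY1's partner. With native PER2, 1 mM might lengthen period, or might do too little to repress measurably. Neither has been shown, but you already know that a tenfold higher dose shifts period. Your main experiment would reveal a shift only after you had spent the slices on a dose that could not test separability.

I would change the treatment by calibrating it first in transgene-carrying pCry1-Luc slices, using vehicle and roughly 0.1, 0.3, 1, 3 and 10 mM on your planned schedule. Choose the highest dose whose period change, including its confidence interval, stays within a margin set beforehand. Confirm that transgenic CRY1 is made at that dose, since an unchanged period could also mean no induction. Then run the fifteen-slice comparison at that concentration.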